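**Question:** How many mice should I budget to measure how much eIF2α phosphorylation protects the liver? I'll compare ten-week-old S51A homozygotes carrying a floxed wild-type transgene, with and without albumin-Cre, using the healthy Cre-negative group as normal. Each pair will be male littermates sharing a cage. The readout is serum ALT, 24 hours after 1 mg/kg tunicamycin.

**Best answer:** Most people would worry about litter and cage variation, but your pairing handles that.

I'd look at how the reference group earned its status, which was by doing well when little was asked of it. A component can seem unimportant until a second input makes it limiting. An extract that amplifies a pigmentation hormone, for example, can look inert in isolated pigment cells until a trace of hormone is supplied.

Your second input is endoplasmic reticulum stress, which can require far more phosphorylation than development does. If both groups fall short, their ALT difference will understate the protection, however many mice you use.

Outwardly healthy rescued homozygotes can indeed suffer fatal liver injury at this dose. Insufficient wild-type protein is the probable reason, since total protein may reach only 1.4 times normal despite ninefold mRNA. Analyse them separately as possible partial loss-of-function animals, and make Cre-negative heterozygous carrier littermates your controls. Pilot homozygotes and heterozygotes, each with and without Cre, using humane endpoints, then calculate numbers from those 24-hour differences and variances.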